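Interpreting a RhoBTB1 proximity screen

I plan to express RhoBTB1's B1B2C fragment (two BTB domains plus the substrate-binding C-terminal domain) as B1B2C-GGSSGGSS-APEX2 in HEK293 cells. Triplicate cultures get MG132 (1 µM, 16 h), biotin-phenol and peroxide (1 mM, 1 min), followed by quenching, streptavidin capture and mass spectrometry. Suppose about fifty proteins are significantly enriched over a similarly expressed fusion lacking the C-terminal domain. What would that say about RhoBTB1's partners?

My first thought is whether APEX2, at about 27 kDa and 4–5 nm across, could obstruct the neighbouring substrate-binding domain. The flexible linker reaches roughly 3 nm, giving it room to swing away. To undermine the screen, it would have to largely disable that domain, yet then the two fusions should label much alike. Fifty differences argue against that, although individual partners could be missed. Misfolding would more likely give a list dominated by chaperones.

Next I consider saturation. Overexpressed bait might be roughly micromolar, against perhaps 10–100 nM for a partner, so most bait is unoccupied and labels bystanders. But the radicals last under a millisecond and label mainly within roughly 20 nm, where one bound partner is effectively at about 50 µM. That leaves ample contrast, and the matched control subtracts the background. Biotin-phenol, typically 500 µM, and peroxide at 1 mM far exceed the enzyme and should suffice for one minute.

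Sixteen hours of MG132 is much longer than that labelling pulse, so substrates can accumulate, but so can stress proteins and aggregates. Both arms share this treatment, so it would mislead mainly if the fusions localized differently, which imaging would reveal.

I would read the fifty as credible candidates for C-terminal-domain-dependent proximity in proteasome-inhibited HEK293 cells, probably mixing substrates, other binders and their neighbours. BTB-dependent partners such as CUL3 should largely cancel out. To establish substrates, I would test co-immunoprecipitation with full-length RhoBTB1, then RhoBTB1- and CUL3-dependent ubiquitination and turnover.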